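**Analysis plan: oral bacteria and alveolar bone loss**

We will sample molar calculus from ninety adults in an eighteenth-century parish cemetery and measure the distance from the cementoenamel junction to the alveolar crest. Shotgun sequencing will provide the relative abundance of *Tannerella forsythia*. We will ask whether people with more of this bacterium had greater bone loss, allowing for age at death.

Abundance is usually counted from reads mapped to the *T. forsythia* genome, but that count admits other Tannerella species. One is the geographically widespread *Candidatus* T. abscondita. Its assembled genomes lack the virulence genes prtH and forsylisin, although nobody yet knows whether it is less harmful. Pooling the two could distort any association with bone loss.

We will therefore assemble the libraries, cluster the genomes with references spanning the genus at 95% average nucleotide identity, and confirm that clusters correspond to clades. Every library, however shallow, will be mapped to *T. forsythia* alone and then competitively with *Ca.* T. abscondita and *T. serpentiformis*-group genomes. We will compare read destinations and mismatch rates with damage excluded.

Where a sizeable fraction transfers and fits better, we will recount against every species cluster, using references that include oral metagenome-assembled genomes. Because reassignment may leave errors of unknown size, we will repeat the regression without mixed samples. Each species will enter the model as its own predictor.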